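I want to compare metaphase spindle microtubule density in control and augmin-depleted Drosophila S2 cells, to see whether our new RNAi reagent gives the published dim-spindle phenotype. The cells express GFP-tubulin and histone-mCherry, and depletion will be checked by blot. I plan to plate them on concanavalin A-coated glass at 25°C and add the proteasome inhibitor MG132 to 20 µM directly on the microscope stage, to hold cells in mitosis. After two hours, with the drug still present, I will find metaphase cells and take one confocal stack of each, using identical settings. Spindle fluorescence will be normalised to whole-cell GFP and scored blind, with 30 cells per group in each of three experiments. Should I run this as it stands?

The measurement depends on the arrest preserving the difference between the groups, so MG132 deserves the closest look. Besides blocking anaphase, it stabilises many other proteins and could let residual augmin accumulate. However, RNAi has removed much of the message, and two hours of reduced degradation should restore little of a protein depleted over days. The drug remains present during imaging, so its reversibility is irrelevant.

A longer metaphase might also give depleted spindles time to catch up. Yet most spindle microtubules turn over within seconds to minutes, so density reflects continuing nucleation and loss, and waiting cannot replace a missing nucleation pathway. Prolonged arrest can eventually disturb chromosome alignment, but this exposure is short, is shared by both groups, and is followed by selection of metaphase cells. That selection may omit the most disrupted spindles, which would tend to understate the phenotype rather than create it.

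Concanavalin A flattens cells and can impede cytokinesis, but a failed division cannot yield another metaphase within this window, and flattening helps the imaging. The drug's solvent is common to both groups, and 25°C suits S2 cells. Adding drug on the stage could shift focus, but cells are located two hours later.

GFP-tubulin expression varies between cells, which whole-cell normalisation addresses. The tag and histone-mCherry could mildly affect mitosis, but both groups carry them. A single stack per cell leaves little opportunity for bleaching or light damage to bias the comparison. The blot will independently show whether depletion occurred, and blind scoring of 30 cells per group in three experiments is reasonable for a visibly dim spindle.

I find nothing likely to erase or mimic the expected phenotype. Run the experiment as it stands.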